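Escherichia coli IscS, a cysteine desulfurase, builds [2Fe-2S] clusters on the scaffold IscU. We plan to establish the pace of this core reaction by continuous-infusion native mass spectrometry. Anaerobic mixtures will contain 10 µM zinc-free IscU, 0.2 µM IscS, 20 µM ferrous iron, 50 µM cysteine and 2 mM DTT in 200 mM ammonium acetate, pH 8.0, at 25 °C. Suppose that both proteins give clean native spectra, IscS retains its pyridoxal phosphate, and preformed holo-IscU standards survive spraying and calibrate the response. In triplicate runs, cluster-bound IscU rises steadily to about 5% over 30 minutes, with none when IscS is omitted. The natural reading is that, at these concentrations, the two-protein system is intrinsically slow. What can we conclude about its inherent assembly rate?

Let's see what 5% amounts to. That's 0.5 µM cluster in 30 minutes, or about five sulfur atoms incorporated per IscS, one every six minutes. That counts only sulfur reaching clusters, since IscS can also turn over cysteine into persulfides and free sulfide. Still, the steady rise argues against substrate running out, and your standards make the 5% believable. They were already assembled, though, so they leave open whether clusters form normally in this solution.

You chose ammonium acetate to suit the spectrometer, and it outnumbers iron ten thousand to one. It could interfere with iron delivery or catalysis while leaving the proteins folded and the cofactor bound. Every run shares it, so no control would notice.

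That makes inhibition a possibility, and it takes experimental findings, so far limited, to go further. Acetate does tend to inhibit IscS-driven assembly, by an unproven mechanism. Ammonium formate supports it better, although still less well than Tris with salt.

So you have about 17 nM per minute in acetate, and the inherent rate is undetermined. I'd follow the same anaerobic mixture by absorbance at 456 nm in your present buffer, in 200 mM ammonium formate, and in 50 mM Tris with 150 mM NaCl, all at pH 8.0. The initial slopes will show what each spray buffer costs. If formate performs adequately, use it for infusion and report the rates as specific to that medium.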